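Dear colleague,

Seeing canadine vanish from heated broth, a hurried chemist would declare it converted to berberine. Yet much of the product appears many hours later, probably because material lingers in half-oxidised forms. Passing an early milestone says little about the state at the finish. Now consider your question.

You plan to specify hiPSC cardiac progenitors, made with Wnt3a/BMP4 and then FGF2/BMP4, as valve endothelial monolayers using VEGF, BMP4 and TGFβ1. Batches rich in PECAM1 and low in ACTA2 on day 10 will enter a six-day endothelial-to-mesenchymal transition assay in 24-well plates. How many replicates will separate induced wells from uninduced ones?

Your stain is an early milestone too, whereas your calculation needs controls that are still endothelial on day 16. Such cells can turn mesenchymal unprompted, probably because BMP4 and TGFβ1 encourage the transition. Waiting helps the chemist, but here it can shrink the difference you want, and no number of replicates will restore it.

Labs differ on how soon this happens, so settle it with a pilot. From day 4, specify in E6 with 100 ng/mL VEGF as the only growth factor, and keep controls at that dose through day 16. Compare them with day-10 cells and induced day-16 cells. They should retain their cobblestone shape, PECAM1 and nuclear NFATC1. If they do, calculate your replicates from the pilot's day-16 difference and variability.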